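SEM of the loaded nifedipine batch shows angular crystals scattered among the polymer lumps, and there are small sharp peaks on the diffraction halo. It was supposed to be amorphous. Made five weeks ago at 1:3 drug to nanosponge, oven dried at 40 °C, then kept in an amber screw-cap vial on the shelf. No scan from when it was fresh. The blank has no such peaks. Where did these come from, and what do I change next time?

They are almost certainly crystalline nifedipine, which you can confirm by overlaying the pattern with the raw drug's, allowing for a different polymorph. My best bet is that 1:3, or 25% drug, exceeded what the polymer could hold, and the excess crystallised during slow oven drying. Storage is the other likely cause. Amorphous nifedipine has a glass transition near 45 °C and recrystallises readily with moisture, which a screw cap doesn't reliably exclude. Without a fresh scan, this batch can't distinguish the two.

Next time, make small batches at 1:3, 1:5 and 1:8, ensuring the drug dissolves completely. Remove the solvent quickly and finish under vacuum at room temperature, or freeze-dry if you load from water, removing undissolved drug first and expecting much lower loading. Protect everything from light.

Run diffraction on day one, then split each batch between a sealed container with desiccant and your usual shelf vial, and rescan at one and five weeks. Peaks on day one mean you need less drug or faster drying. Peaks appearing only on the shelf implicate moisture, so store it dry. If they also develop over desiccant, lower the loading. Scan a physical mixture containing 2 to 5% crystalline drug too, so you know what you can detect.

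If fresh batches keep showing crystals and your polymer tolerates absolute ethanol, try stirring it at 5 mg/mL in a 10 mg/mL ethanolic drug solution for 48 hours, then filtering before drying, so most excess drug leaves in the filtrate. Assay and rescan the solid, since uptake depends on the drug and polymer. If even 1:8 crystallises, you can also add PVP or HPMC during loading to inhibit crystallisation.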